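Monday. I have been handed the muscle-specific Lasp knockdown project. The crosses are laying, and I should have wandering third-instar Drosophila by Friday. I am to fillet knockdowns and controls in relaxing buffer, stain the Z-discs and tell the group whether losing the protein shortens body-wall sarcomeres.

If my knockdowns are smaller, raw means could show shortening anyway, because sarcomere length tracks growth even among third instars. I'll stick to VL3, pin evenly and measure each fibre end to end. Labs disagree about this trend, so I'll plot it in a pilot first. Then I'll fix a fibre-length window both groups occupy, probably 400–500 µm, and compare per-larva averages inside it. I won't use Tubby controls, as their sarcomeres are already short. I'll also film crawling, since muscles that contract less can develop longer sarcomeres.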